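I've been reading that miR-124 can dominate induced neurons yet go unseen by the first nCounter human microRNA panel. The cause is unknown, and quantitative PCR is needed to reveal the gap. What I take from this is that a method can be blind to particular sequences, however plentiful they are.

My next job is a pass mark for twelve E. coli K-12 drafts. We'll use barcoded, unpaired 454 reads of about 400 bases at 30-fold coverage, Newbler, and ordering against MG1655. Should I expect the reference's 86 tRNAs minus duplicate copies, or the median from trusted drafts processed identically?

Subtracting duplicates assumes that every kind of gene gets through at least once, and a selective method promises no such thing. Assembly is my panel, and repeated tRNA loci are my miR-124, although here the cause is known: repeats longer than a read break contigs. That target would be too high, and I'd reject sound drafts.

I'll take the median. Arrays that break contigs tend to drop out completely, along with most tRNAs in rRNA operons, leaving about 46 of 86. Added coverage doesn't restore them. I'll use 39–53 as an unvalidated starting window, recentre it on several trusted drafts, and scan only the ordered sequence throughout. Outliers get aligned to MG1655 before any resequencing, to see whether isolated tRNAs in unique sequence are missing.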